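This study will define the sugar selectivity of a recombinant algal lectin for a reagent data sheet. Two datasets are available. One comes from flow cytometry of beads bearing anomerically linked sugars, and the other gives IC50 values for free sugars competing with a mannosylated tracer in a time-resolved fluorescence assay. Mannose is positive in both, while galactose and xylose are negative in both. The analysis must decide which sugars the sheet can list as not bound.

Measure each free sugar by isothermal titration calorimetry before listing it as not bound. The beads cannot reveal pockets that enclose the anomeric position, and the tracer reports only on its own sites, so substantial binding elsewhere could pass both screens unnoticed.

Titrations will begin with 50 µM protein and twenty 2 µL injections of 20–50 mM sugar in matched buffer, adjusted to end severalfold above the dissociation constant (Kd). Sugar-into-buffer heats will be subtracted. Where n[protein]/Kd is below about 1, we will fix the stoichiometry n at several plausible values and check that Kd holds steady.

Each sugar's IC50 and Kd will be divided by the corresponding mannose value. Ratios agreeing within a few fold will be considered consistent with shared sites. A much larger IC50 ratio will prompt another titration with saturating mannose in both cell and syringe, where independent binding should persist.

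Only sugars with flat titrations at two temperatures will be listed as showing no detectable binding, with the concentration range stated. Any left unmeasured will be marked "affinity undetermined".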